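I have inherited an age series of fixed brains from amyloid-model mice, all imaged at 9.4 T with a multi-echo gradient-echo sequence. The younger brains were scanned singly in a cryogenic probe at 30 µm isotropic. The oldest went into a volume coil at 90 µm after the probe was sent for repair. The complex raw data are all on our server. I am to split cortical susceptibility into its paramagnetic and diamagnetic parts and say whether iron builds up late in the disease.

Age and voxel size change together here, and that worries me. I might expect large voxels to cancel opposing sources and shrink both components. But with DECOMPOSE-QSM in this tissue, going from 30 to 90 µm raises mean paramagnetic susceptibility (PCS) while lowering diamagnetic magnitude (|DCS|). The likely reason is that small, mainly diamagnetic plaques are diluted and their fields poorly sampled. My oldest brains could look iron-rich from voxel size alone, so I must compare ages at matched resolution.

1. I will denoise the complex data and drop noisy late echoes, keeping about 3–15 ms.
2. I will crop the 30 µm k-space to 45, 60 and 90 µm at a fixed field of view.
3. At each size I will redo unwrapping, background removal, per-echo inversion and decomposition, with kernels fixed in millimeters. Averaging finished maps would miss the reconstruction bias.
4. In matched cortical regions, excluding vessels and artifacts, I will plot net susceptibility, |DCS|, PCS and |DCS|/(|DCS|+PCS) against voxel size.
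5. I will compare ages at 90 µm, processing the oldest brains identically. The coil still differs, so I will rescan a few young brains in the volume coil as a check.
6. I will detect plaques on DCS and calculate loading as plaque volume divided by region volume. At 90 µm I should expect to lose over half the loading and nearly all the counts. Plaque means will stay separate from regional means, since coarse scans select large plaques.
7. I will check that PCS plus signed DCS approximates the echo-averaged susceptibility map, although that cannot validate the split. I will also compare detections with manual labels and with amyloid and ferritin stains, because neither component is specific.

The evidence for this bias is limited and offers no universal correction factor, so my own curves must supply its size.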